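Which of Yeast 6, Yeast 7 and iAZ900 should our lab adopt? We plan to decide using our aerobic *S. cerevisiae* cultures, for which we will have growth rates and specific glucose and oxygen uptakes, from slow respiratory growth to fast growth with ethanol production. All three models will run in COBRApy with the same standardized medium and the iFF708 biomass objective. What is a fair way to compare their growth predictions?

Block the mitochondrial aspartate transport reaction in all three models before you score any of them. Under your settings, each runs a high-flux loop through that reaction and overpredicts growth at high glucose-to-oxygen ratios, even when both uptakes are held to measurements. Your ethanol-producing cultures are the ones exposed. A comparison of the untouched models would partly rank them by how much the loop inflates their growth.

Here is the order I would use.

1. Load each model, apply the common medium and select the iFF708 objective.
2. In Yeast 6 and Yeast 7, enter `model.reactions.get_by_id("r_1117").bounds = (0, 0)`.
3. In iAZ900, identify the equivalent transport reaction by its metabolites and compartments, and give it the same bounds. Don't substitute a gene knockout. The iAZ900 reaction has no gene attached, and you want the aspartate-glutamate exchanger to keep working in every model.
4. For each culture, constrain both glucose and oxygen uptake to the measured rates. The block doesn't replace the oxygen constraint. With only glucose constrained, predictions are linear in uptake, whereas measured growth isn't.
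5. Maximize growth, keeping the block in place for low and high ratios alike.
6. Plot predicted against measured growth for each model, and calculate both the correlation and the size of the errors.

You can expect good correlation from all three after the edit. That doesn't guarantee exact growth rates, which is why step 6 also looks at the errors.

Resist fitting a separate ATP maintenance value to each model at the outset. It will move the predictions, but the optimizer will still have access to the same unrealistic route. Any discussion of maintenance belongs after the block.

Compare the three edited models, and adopt the one that follows your cultures best over the range in which you intend to work.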